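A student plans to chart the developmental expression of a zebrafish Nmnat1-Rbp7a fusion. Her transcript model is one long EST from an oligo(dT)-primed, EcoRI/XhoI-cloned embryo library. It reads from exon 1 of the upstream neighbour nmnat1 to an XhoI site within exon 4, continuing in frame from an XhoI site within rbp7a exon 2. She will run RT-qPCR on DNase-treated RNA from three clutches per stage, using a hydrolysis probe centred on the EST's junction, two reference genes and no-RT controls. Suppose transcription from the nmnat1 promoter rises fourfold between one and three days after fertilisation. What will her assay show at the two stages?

Consider what XhoI did while this library was made. Besides cutting the primer-derived cloning site, it could cut any internal site not fully protected by methylation. Ligase would then join fragments from different cDNAs as readily as insert to vector. Her junction lies exactly at XhoI sites inside two exons, which is the signature of such a chimera. Staying in frame offers little reassurance, since that happens roughly one time in three.

A rare splicing error could also produce a lone EST, but the spliceosome has no reason to join two restriction sites. The junction was almost certainly made by ligase.

Her embryo RNA never undergoes that digestion and ligation. A real read-through transcript, spliced at normal exon boundaries, might amplify with her primers, but it would match only a little over half the probe at a stretch, which should be too little for signal.

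Her assay will most likely show no specific signal at either one or three days, despite the fourfold rise in transcription. The reference genes should amplify normally and the no-RT controls stay blank. Before ordering the probe, she should run RT-PCR from early nmnat1 exons to late rbp7a exons, sequence any product and design against that junction.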